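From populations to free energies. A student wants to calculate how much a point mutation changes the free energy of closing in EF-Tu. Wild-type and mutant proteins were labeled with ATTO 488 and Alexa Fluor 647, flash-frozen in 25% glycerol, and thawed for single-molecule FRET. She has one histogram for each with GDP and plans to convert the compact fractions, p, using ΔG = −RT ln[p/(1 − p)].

Remeasure both proteins freshly labeled and never frozen before calculating anything. Thawing labeled EF-Tu can unpredictably create a population at efficiency 0.9–1, despite the glycerol, and this can pass for compact protein. If a tenth of the molecules were affected, a true 10% compact would read 19%, doubling the equilibrium constant. The error need not cancel between tubes. Its actual size is not established, so check each frozen backup with GDP against its fresh reference. Reject any whose fraction above 0.9 rises beyond the variation among fresh replicates.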